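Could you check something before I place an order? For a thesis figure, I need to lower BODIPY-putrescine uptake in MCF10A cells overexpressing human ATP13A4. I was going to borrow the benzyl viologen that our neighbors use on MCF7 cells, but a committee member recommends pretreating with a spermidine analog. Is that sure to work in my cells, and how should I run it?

Yes, the analog MGBG reduces putrescine uptake in those cells, though the block may be incomplete. Benzyl viologen works in MCF7 but would leave your signal without a detectable drop, despite ATP13A4 boosting uptake tenfold or more.

Give 10 µM MGBG for 30 minutes, followed by 1 µM probe for 2 hours. Treat parental, wild-type and inactive D486N cells with drug or vehicle, and credit ATP13A4 with the difference between wild type and mutant. Keep exposure brief and check viability, as MGBG inhibits polyamine synthesis and becomes toxic over a day. Order the MGBG.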